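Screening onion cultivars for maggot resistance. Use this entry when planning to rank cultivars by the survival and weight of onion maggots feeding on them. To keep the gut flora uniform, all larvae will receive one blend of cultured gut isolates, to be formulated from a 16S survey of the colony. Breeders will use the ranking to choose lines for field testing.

Most people would reach for RNA profiles to capture living bacteria. However, RNA-based proportions push onion maggot survival below germ-free levels, which could pass for plant resistance.

1. Formulate from DNA profiles, because those proportions support normal survival.
2. Check the blend on a susceptible cultivar, since DNA and RNA findings differ across labs.
3. Compare survival and weight with natural-community and germ-free controls, because hatch won't reveal harm.
4. Start screening if the blend matches the natural community. Otherwise, correct its ratios or strains first.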